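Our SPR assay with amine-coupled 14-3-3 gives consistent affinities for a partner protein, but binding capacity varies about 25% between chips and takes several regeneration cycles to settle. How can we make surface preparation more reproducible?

The likeliest cause is that 14-3-3 is a dimer, and regeneration gradually removes subunits that were not covalently attached.

1. Standardise coupling with single-use protein aliquots, freshly mixed EDC/NHS and identical buffer pH, aiming for a fixed, modest RU level.

2. Condition every chip with five to ten cycles, then measure capacity with a near-saturating partner injection.

3. Use the mildest effective regeneration, or avoid it with single-cycle kinetics.

4. If settling persists, try a brief EDC/NHS pulse before ethanolamine blocking to crosslink the dimers, and confirm that affinity is unchanged.

For tighter control, reversibly capture fresh tagged 14-3-3 each cycle. Since your affinities agree, though, conditioning and normalising to each chip's capacity may be all you need.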